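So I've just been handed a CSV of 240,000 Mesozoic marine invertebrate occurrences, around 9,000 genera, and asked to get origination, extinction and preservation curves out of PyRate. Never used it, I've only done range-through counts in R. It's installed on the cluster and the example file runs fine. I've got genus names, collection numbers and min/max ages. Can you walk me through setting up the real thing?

Start with a pilot on one group of a few hundred genera, because 9,000 is very large for PyRate and full runs could take weeks. Check that the FastPyRateC library loads, as you'll need the speed.

In R, clean the names, keep one record per genus per collection and drop occurrences dated much more loosely than a stage. Write a tab-separated file with columns Species (your genus names), Status, min_age, max_age and Site (the collection number, so fossils found together share an age). Status is extinct or extant, which you can get from the Paleobiology Database. Ask for records from either side of the Mesozoic too, or truncated ranges will distort the first and final rates. Then source pyrate_utilities.r and run extract.ages("meso.txt", replicates=10).

Put the stage boundary ages in stages.txt, one per line, and run:

python PyRate.py meso_PyRate.py -A 4 -qShift stages.txt -pP 1.5 0 -se_gibbs -j 1 -n 20000000 -s 10000

This infers shifts in origination and extinction, estimates preservation by stage and uses a Gibbs sampler suited to large datasets. Add -edgeShift 252 66 to confine the shift search to the Mesozoic, and don't interpret the edges. Leave out -mG, which lets preservation vary among genera, and say so in your methods. It's normally sensible, but with -se_gibbs on large datasets it can make unconverged chains look stable. If that variation matters, try it on a subset without -se_gibbs.

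After the pilot, time 100,000 iterations on the full data to estimate walltime, then submit a job array with -j from 1 to 10. In Tracer, look for flat traces, ESS above 200 and agreement among replicates, especially in each stage's preservation rate. Merge them with -combLogRJ, using -b 200 to drop the first 10% of samples (more if they're still climbing), then draw the curves with -plotRJ and -plotQ. Gibbs sampling can blur rate shifts, so for finer curves, extract each replicate's origination and extinction times with -ginput and analyse them in the companion program LiteRate.

If the jobs won't fit, split by major clade, or use -fixShift for rates by stage if mixing is the obstacle. Meanwhile, run the same data through divDyn in R. It takes minutes and gives you an independent check, in which the end-Triassic extinction should stand out.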